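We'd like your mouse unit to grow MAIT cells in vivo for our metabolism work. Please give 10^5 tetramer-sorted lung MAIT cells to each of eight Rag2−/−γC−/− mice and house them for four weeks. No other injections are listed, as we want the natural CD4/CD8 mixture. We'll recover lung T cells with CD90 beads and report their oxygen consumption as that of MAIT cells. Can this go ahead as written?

One choice caught our attention: you are protecting a mixture by withholding anything that might attack its members. That sounds prudent, but being recognised by a depleting antibody for a short period does not always translate into a deficit once a population has grown. Assuming that it does can rule out a useful purification.

Here the cells you would spare include stray conventional T cells, which can go from below 1% to nearly a tenth of the graft in two weeks. CD90 beads will collect them too, and their respiration would be reported as MAIT metabolism.

We suggest adding anti-CD4 and anti-CD8, at 0.1 mg each intraperitoneally, on days 2 and 6, with nothing afterwards. Although many MAIT cells carry those molecules, this schedule removes the conventional cells while largely preserving eventual MAIT frequency and the CD4+, CD8+ and double-negative mixture. The selectivity is unexplained.

Its effect on metabolism hasn't been established, so let us begin with a small treated and untreated pilot. At week four we would compare MAIT counts and subsets, confirm the loss of tetramer-negative T cells, and send you tetramer-sorted cells from both groups to compare oxygen consumption.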